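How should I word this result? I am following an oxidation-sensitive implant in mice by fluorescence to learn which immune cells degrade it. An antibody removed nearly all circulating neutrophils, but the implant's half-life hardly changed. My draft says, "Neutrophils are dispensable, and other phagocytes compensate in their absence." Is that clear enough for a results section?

Neither claim follows from your data. Write, "Depleting circulating neutrophils did not appreciably change degradation, and their role remains unresolved."

An implant can keep recruiting neutrophils from blood that looks almost empty. Those cells still work, and even a tenth of the usual number might provide enough oxidant. Count them in explants, early and near the control half-life, using intracellular Ly6G staining.

To say more, you need two experiments. The most informative takes away the oxidative burst itself: compare degradation in gp91phox-deficient mice and controls of the same sex and background. The other removes the cell supply temporarily through irradiation and stem cell transplantation. Sample implants while their signal is flat and again when it starts dropping. Include a hydrolytically degrading material, which irradiation should leave unaffected.

If losing the burst blocks degradation, and breakdown resumes as neutrophils arrive, write that the results support a key role for functional neutrophils. Excluding macrophages would take neutrophil-restricted deletion or rescue. This approach rests on limited evidence from subcutaneous hyaluronic acid, so let your own tests decide.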